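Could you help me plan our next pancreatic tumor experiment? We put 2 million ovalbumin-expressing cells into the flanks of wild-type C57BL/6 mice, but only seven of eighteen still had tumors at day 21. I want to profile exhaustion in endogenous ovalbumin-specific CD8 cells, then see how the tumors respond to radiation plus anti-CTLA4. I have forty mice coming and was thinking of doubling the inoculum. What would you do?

Your grafts are probably falling to the early CD8 response, which can reject a doubled inoculum too. I would deplete CD8 cells once, at implantation. This can give tumors in every mouse while preserving your readout. By about three weeks, expect a plentiful CD8 infiltrate bearing exhaustion markers, probably because the tumor keeps providing antigen as the antibody fades.

1. Pilot a validated depleting clone, such as 2.43, against an isotype control, comparing take, growth and infiltration. Support for this approach comes from a single model, and recovery may vary by clone.
2. On day 0, inject 2.5–5 million cells subcutaneously, using the same number throughout, and give 200 µg of antibody intraperitoneally. Dosing twenty mice takes 4 mg plus excess. Leave twenty undepleted, and never repeat the dose.
3. Confirm depletion in blood within a few days, then check weekly. Use a staining antibody that your depleting clone does not block.
4. Harvest or start therapy at about three weeks. If CD8 cells have not returned, wait as humane endpoints allow.
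5. Stain for CD8, ovalbumin multimer, PD-1, CD39, LAG-3, TIGIT, CD44, CD62L and Ki67. Expect mostly CD44-positive, CD62L-negative cells. Include CD4 and Foxp3, since regulatory cells may make up around a quarter of the CD4 infiltrate.
6. Record take, CD8 cells per gram and peptide-stimulated interferon gamma, because markers alone cannot establish lost function.
7. Give depleted and undepleted mice identical therapy, compare responses, and stain tumor-specific CD8 cells from both groups for CD103.

That last step is essential for your treatment question. Briefly blocking the implantation response can prevent later cures by radiation plus anti-CTLA4, and normal blood counts do not guarantee a normal repertoire or resident population. Starting this combination three weeks after anti-CD8 has not been tested, so your controls must tell you whether it is affected.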